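Microscopy of skin scrapings is meant to confirm scabies. The customary checklist names mites, eggs and fecal pellets, yet many slides contain severed legs or split shells without any intact mite or egg. A careful reader may scan everything and still record a negative. More generally, a search defined by a target's familiar form converts its other forms into apparent absences.

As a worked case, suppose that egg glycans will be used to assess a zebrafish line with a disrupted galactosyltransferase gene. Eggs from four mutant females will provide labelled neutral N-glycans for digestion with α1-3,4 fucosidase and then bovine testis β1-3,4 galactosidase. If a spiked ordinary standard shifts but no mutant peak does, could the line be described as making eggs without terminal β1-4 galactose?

The enzyme's specificity serves as the checklist, and the standard represents only the familiar form. Any galactose outside that specificity goes unrecorded, making the mutant's defect look more complete than it is. Unlike a microscopist, however, an enzyme cannot be retrained, so a different detector is needed.

Zebrafish egg antennae can terminate in Galβ1-4Gal. This cap resists bovine testis galactosidase despite its β1-4 linkage, and also shelters the antenna's fucose from the fucosidase. The proposed result cannot tell capped antennae from galactose-free ones. Compare mutant and wild-type compositions by LC-MS, and examine by MS/MS any mutant peak with hexoses beyond the three core mannoses. If a further galactosidase is tried, first prove it on a known Galβ1-4Gal glycan. Describe the eggs as lacking terminal β1-4 galactose only when composition, structure or validated digestion excludes it for every peak.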